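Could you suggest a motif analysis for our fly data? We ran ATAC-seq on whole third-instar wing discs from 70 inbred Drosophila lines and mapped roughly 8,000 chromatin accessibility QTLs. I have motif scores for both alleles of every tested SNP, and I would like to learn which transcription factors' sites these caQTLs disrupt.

Test each cell type's regions separately. Discs contain myoblasts and several epithelial populations, so pooling dilutes factors confined to one, even with GC-matched controls. Define accessible region sets from an independent single-cell ATAC atlas of third-instar wing discs. Within each set, compare caQTLs with tested, non-associated SNPs **from that same set**, or ordinary motif content will masquerade as genetic effects. For each motif, apply Fisher's exact test to altered versus unaltered counts, correcting across all motifs and sets. Keep a pooled test as well for factors acting throughout the disc.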